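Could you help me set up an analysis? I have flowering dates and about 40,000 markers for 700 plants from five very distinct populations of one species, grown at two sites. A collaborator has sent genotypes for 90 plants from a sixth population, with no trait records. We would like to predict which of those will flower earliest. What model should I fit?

Differences between populations partly reflect alleles that also segregate within them, so your five populations' contrasts can help order the sixth. That is probably why absorbing those contrasts in a fixed population factor usually reduces accuracy. Fixed principal components carry another risk: their slopes escape shrinkage and occasionally wreck predictions for unfamiliar ancestry.

Start by correcting dates for site and block, without centering each population. Build one genomic relationship matrix, G, for all 790 plants. Run GBLUP with nothing fixed except the intercept, and choose the newcomers with the lowest predicted genetic values.

The literature is divided, so verify this on your material. Train on four populations, correlate predicted and observed dates within the fifth, and rotate. Repeat with each structure correction, noting both its average change and its largest loss. Accept one only if it helps consistently. A tie under random cross-validation settles nothing, because no test population is then new.

Lastly, remove the top components' contribution from G. If your collaborator's plants have few remaining connections to yours, warn them that the order is uncertain.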